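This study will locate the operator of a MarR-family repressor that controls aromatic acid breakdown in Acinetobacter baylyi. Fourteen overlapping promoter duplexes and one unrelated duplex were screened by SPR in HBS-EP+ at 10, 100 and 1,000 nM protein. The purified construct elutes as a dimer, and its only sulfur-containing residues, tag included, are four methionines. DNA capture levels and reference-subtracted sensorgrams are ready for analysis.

The usual approach ranks probes screened in plain HBS-EP+, which leaves cysteines unprotected from oxidation. Even one per monomer can make every probe look positive, probably through disulfide-linked multimers, and would call for 1 mM DTT. This construct has no cysteine, so it cannot form disulfides, and we will analyze the existing data as usual.

We will express late-injection responses as percentages of the theoretical maximum for one dimer per probe, select probes clearly above the unrelated control, and truncate and align them to define the operator.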